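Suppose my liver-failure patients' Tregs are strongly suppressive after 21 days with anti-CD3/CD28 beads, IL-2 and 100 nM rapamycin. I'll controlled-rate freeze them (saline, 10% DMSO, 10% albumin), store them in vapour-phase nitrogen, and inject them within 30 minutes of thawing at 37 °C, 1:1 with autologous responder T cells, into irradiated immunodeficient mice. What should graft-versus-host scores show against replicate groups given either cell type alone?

Human responder T cells attack mouse tissues, and Tregs restrain their activation and expansion. Freezing could weaken that restraint, but controlled cooling in DMSO and albumin, cold storage and prompt injection usually preserve most cells and their suppressive identity. Even losing roughly a quarter would leave three Tregs per four responders, still a generous dose, and any transient sluggishness after thawing is brief beside a disease that develops over weeks.

Responders alone should therefore produce rising scores, with weight loss, hunching and ruffled fur within roughly two to six weeks. Tregs alone should cause little or no disease. The 1:1 group should show later onset and clearly lower scores than responders alone.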